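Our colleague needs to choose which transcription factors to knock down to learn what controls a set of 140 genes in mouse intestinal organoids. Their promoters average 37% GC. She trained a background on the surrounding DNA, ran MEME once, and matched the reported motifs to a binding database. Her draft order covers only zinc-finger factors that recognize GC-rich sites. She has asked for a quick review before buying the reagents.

A motif list is produced by ranking patterns according to how surprising they are under a background, and her knockdown list inherits that ranking. Her AT-rich background gives little credit to short AT-rich sites. Homeodomain factors could therefore be absent from the order even if they regulate these genes.

She should hold the order and repeat the search with a background built from all mouse promoters, leaving other settings alone. Masking the GC-rich motifs is no substitute. She should combine the new candidates with her current ones, since either run can overlook real sites.

Before spending money on any candidate, she should check that it reflects more than composition. Its count should exceed those in nearly all of 10,000 dinucleotide-preserving shuffles. Its proximal sites should outnumber those in an equal adjacent upstream window by a one-sided binomial test at 0.5. Its bases should be more conserved than other promoter bases by a one-sided rank-sum test.

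After correcting for motif number, she should favor motifs passing all three, review position plots for near misses, and choose matching factors expressed in her organoids.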